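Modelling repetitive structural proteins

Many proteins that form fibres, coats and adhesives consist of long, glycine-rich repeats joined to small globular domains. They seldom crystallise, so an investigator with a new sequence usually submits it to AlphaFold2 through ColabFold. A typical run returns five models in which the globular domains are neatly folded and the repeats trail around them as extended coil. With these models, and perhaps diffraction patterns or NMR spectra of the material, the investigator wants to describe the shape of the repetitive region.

Before interpreting the coil, count the non-gap sequences at each alignment position. ColabFold's default MMseqs2 search can cover a globular domain while leaving adjacent repeats almost unaligned, probably because it suppresses compositionally biased matches. Such repeats tend to be drawn as coil, and five models sharing one alignment share its defects. Jackhmmer can recover hundreds of times more sequences, sometimes yielding a consistent fold. If the repeats are poorly covered, proceed as follows.

1. Divide the protein into fragments below about 1,000 residues, keeping domains whole. Leave the repeats unmasked, since masking discards the information you need.
2. Search each fragment with Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits.
3. Filter at a minimum of 50% query coverage and 20% identity. These are workable starting values and may not be optimal.
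4. Recount the depth at each position and confirm that the repeats have gained over MMseqs2. Lower the coverage threshold if it removes homologues of a short flanking domain.
5. Predict five models with eight ensemble passes, which resample the alignment and are distinct from recycles. Relax the models with Amber.
6. Compare topology across models, independent runs and other repeat domains. Report both searches, giving depth and pLDDT for each domain.

If a fold appears as coverage rises, state that the prediction depends on the alignment. A recurring topology is worth keeping as a hypothesis even at a pLDDT near 50, although its atomic details are unreliable. The added hits may share only composition, and AlphaFold2 can invent solenoids.

Test the candidate against diffraction, chemical shifts, NOE contacts and electron microscopy dimensions from the relevant physical state. Circular dichroism alone can confuse polyglycine-II or polyproline-II conformations with disorder.

Evidence for this procedure is narrow, so compare the searches on your own protein. Expect little gain where coverage is already deep, and remember that some repeats really are disordered.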